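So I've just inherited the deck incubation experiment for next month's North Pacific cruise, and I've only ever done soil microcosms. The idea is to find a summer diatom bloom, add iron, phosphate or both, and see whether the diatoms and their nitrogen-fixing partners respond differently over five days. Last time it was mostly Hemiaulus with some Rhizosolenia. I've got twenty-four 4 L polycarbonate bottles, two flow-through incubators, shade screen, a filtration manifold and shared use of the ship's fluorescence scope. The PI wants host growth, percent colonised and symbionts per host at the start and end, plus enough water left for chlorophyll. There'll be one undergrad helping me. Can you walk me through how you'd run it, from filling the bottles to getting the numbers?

Plan to score Hemiaulus symbionts live on glass. In North Pacific summer blooms, Richelia in H. hauckii can fluoresce red like chloroplasts and be invisible on filters, even while those in Rhizosolenia glow orange.

I'd run control, iron, phosphate and both, with five bottles each, and harvest the remaining four at time zero. The big change from soil is that stray iron can ruin your controls, so soak bottles in 10% trace-metal-grade HCl, rinse with ultrapure water, and work gloved in clean air.

Confirm symbionts in live, crushed cells, then collect mixed-layer water before dawn with a trace-metal-clean pump or GO-Flo bottles. Rinse three times and fill in random order. Skip prescreening, which removes chains. Add 2 nM iron as acidified ferric chloride and 200 nM Chelex-cleaned phosphate.

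Seal, bag and divide each treatment between incubators, shaded to about 30% of surface light. Check temperature and invert gently daily, keeping the bottles closed.

At both harvests, mix gently and filter 1 L onto GF/F for chlorophyll, then freeze it. Gently concentrate another litre on 20 µm mesh for live scoring that day. Collect the measured remainder on 5 µm polycarbonate, fix with 1% formaldehyde, mount and freeze dark. Have your undergrad filter while you count, ideally finishing filters within two days.

Under blue excitation, count hosts per litre and Rhizosolenia's yellow-orange symbionts on the filters. Count live Hemiaulus from many chains, then press the coverslip to disperse their contents. With optics that pass red, score trichomes of either colour with a terminal heterocyst.

Score 100 hosts per genus per bottle, or every Rhizosolenia if scarce. Calculate net daily growth as ln(final/initial)/5, percent colonised, and trichomes per colonised host. Compare treatments by two-way ANOVA with bottles as replicates, blocking by incubator. Rehearse one harvest during transit, and book the scope for both harvest days.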